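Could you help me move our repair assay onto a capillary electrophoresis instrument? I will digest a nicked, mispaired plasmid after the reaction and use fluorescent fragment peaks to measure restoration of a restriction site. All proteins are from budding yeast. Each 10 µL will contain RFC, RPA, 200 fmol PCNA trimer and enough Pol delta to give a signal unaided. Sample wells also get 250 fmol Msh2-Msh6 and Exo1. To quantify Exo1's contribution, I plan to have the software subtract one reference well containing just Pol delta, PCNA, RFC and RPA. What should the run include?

Hold off on that automatic subtraction. Your reference well will make product by strand displacement, but Msh2-Msh6 at 1.25 per PCNA trimer removes nearly all of that product, possibly by sequestering PCNA. You would be subtracting a background that the sample wells largely lack, and Exo1 would look weaker than it is.

1. Begin with three nuclease-free wells: the four-protein core, the core with 250 fmol Msh2-Msh6, and the core with Msh2-Msh6 and a clear excess of PCNA, such as 1 pmol. Signal in the first, loss in the second and recovery in the third confirm suppression under your conditions.

2. Use those wells to set the integration windows, with an ordinary digest of homoduplex plasmid as a mobility standard. On a gel, a displaced flap slows the fragment carrying it while its partner runs normally. Find out how these products behave in your capillary, and use nondenaturing separation so that the flap stays attached.

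3. Return to 200 fmol PCNA and run core alone, core with Msh2-Msh6, core with Exo1, and core with both. About 1 fmol Exo1 per well supports repair. Expect displacement product from the core, very little with Msh2-Msh6, and mature product with both additions.

4. Export total cut DNA and mature product as separate fractions of the DNA in each well. Similar totals can hide a change from flapped to finished molecules. Neither number by itself proves that repair was directed by the mispair.

5. If step 1 shows suppression, start by calculating Exo1's contribution as the complete well minus the well containing Msh2-Msh6 without Exo1. Repeat that control whenever you change the ratio to PCNA, since some inhibition remains even near 0.4 Msh2-Msh6 per trimer.

For the first run, assign the well lacking only Exo1 as the software's reference, and keep the core well as a check on polymerase activity.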